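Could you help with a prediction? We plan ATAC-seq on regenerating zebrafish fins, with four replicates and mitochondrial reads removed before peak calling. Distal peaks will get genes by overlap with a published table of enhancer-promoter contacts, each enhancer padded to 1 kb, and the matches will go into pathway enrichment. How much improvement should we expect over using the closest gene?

Mitochondrial reads are the familiar source of spurious ATAC-seq peaks, but you're removing those first.

Look instead at the step where your measurements are joined to someone else's list. A join keeps only what both sides contain, so every gap in the list silently deletes data, however sound. Better labels on the remainder may not repay the lost power.

Your contact table is unlikely to include every element active in a regrowing fin. Peaks it misses will vanish, and real regeneration pathways could look uninvolved. I'd therefore expect no improvement, and possibly fewer true pathways, though I'm extrapolating from human data.

There, link maps come out ahead only when they combine at least two kinds of link evidence and unmatched distal peaks are kept and given to the nearest gene. Do that here: use the table first, pooled with correlation-based links, then the closest start site for everything left. Skip the padding too, because original enhancer boundaries usually prove as good or better in human maps. Adjust the enrichment test for each gene's assigned sequence length. To settle it for zebrafish, run your plan, closest-gene assignment and the combined map on the same peaks from well-annotated factors. The combined map should recover their known functions best.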